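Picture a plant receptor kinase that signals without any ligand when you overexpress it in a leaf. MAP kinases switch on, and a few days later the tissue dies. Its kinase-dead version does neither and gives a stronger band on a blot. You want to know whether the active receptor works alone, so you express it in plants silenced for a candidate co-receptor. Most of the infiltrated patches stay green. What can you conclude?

Very little, until you know how much receptor those patches contain. The strong kinase-dead band tempts you to think that a quiet receptor always accumulates. But a partner can support accumulation independently of catalysis. Silencing BAK1/SERK3 lowers SOBIR1 protein, for example, although inactivating SOBIR1 raises it. That evidence covers one overexpressed receptor in one host, so check your own pair.

Before the tissue collapses, immunoprecipitate the receptor from equal total protein of silenced and control leaves. If its level falls, receptor shortage could explain the green patches.

Then use unsilenced plants. Co-express the receptor with a neutral control, wild-type co-receptor or a dominant-negative variant, such as untagged BAK1 D416N, which competes with the native protein. Adjust the inoculum until receptor levels match. Stain a gel of the immunoprecipitates with Pro-Q Diamond for phosphate, then Sypro Ruby for protein. Divide the first receptor signal by the second, set the control to 100%, and gauge background with kinase-dead receptor. Less death and a lower ratio than with wild-type co-receptor support a signalling role.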